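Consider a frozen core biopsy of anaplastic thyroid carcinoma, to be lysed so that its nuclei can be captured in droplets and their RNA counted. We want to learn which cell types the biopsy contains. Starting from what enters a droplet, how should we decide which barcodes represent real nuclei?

A droplet yields M mitochondrial counts and N others. The fraction M/(M + N) rises either when a nucleus is absent or when mitochondrial RNA accompanies a real one, so it cannot distinguish the two. In some anaplastic thyroid tumors, high-fraction nuclei are the majority and include probable malignant cells. Cutting at 0.05 could therefore erase much of the cancer.

Allow up to 0.50, a working value yet to be compared with lower ones. Real nuclei supply many genes, intronic reads and coherent lineage markers, so subcluster the high-fraction barcodes and reject only those lacking all three.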